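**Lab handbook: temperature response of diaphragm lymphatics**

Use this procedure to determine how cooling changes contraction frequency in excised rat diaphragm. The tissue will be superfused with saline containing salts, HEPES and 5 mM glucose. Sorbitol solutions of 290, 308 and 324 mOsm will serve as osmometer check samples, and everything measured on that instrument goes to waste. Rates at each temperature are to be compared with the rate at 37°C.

1. Check the osmometer with the sorbitol samples. Sorbitol slows these lymphatics when it bathes them, even at constant osmolarity, but these samples never reach the tissue.

2. Equilibrate in the standard saline. The slowing seen with high glucose in mouse popliteal vessels is relative to 5 mM, which is what this bath already contains.

3. Record at 37°C and each cooler temperature in that saline, so that its composition stays the same.

4. Divide each rate by the 37°C rate and report it as the temperature response.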